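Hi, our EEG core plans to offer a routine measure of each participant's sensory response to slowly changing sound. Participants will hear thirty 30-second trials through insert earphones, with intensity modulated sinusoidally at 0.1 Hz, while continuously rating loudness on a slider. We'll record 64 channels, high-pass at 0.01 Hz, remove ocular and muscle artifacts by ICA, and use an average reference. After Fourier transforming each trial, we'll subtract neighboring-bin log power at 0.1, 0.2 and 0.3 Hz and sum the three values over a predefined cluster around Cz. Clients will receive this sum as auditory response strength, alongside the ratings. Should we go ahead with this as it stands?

A 30-second trial contains three modulation cycles and gives a frequency resolution of 0.033 Hz, placing all three targets exactly on Fourier bins. The 0.01 Hz high-pass is a decade below the fundamental and should barely attenuate it. The steep background spectrum introduces some bias, but for power falling as the inverse square of frequency, subtracting the mean log power of the two adjacent bins gives only about −0.5 dB at 0.1 Hz and less at the harmonics. Random electrode and sweat drift mainly reduce sensitivity, while breathing near 0.2–0.3 Hz adds variability.

The slider is more serious because participants will move it in time with the sound. Its position follows 0.1 Hz, its speed peaks twice per cycle at 0.2 Hz, and uneven tracking adds further harmonics. Movement preparation, execution and anticipation produce slow potentials of roughly 5–15 µV over seconds, largest around the vertex. Sustained auditory potentials are typically a few microvolts and appear in much the same place. Task activity could therefore equal or exceed the sensory response at exactly the chosen frequencies and electrodes.

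The processing cannot separate them. Removing ocular and muscle components leaves cortical motor activity, and average referencing preserves a focal central signal. Neighboring-bin subtraction retains any peak that follows the stimulus, while thirty trials simply estimate the mixture more precisely. Because the sources can add or cancel depending on phase, the contamination is not even a constant offset. Regressing out the slider would also remove auditory signal, since the two closely covary.

As it stands, there is a substantial risk that clients would read differences in tracking behavior as differences in auditory response strength. The plan should change so that the EEG measure comes from listening-only trials, with loudness ratings collected in a separate block afterwards.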